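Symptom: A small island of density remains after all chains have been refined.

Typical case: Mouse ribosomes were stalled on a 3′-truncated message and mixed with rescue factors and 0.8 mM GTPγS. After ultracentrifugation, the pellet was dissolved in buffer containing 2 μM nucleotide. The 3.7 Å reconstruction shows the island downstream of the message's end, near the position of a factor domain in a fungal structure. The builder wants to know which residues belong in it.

Likely cause: The island may be GTPγS from the assembly mixture. Truncation frees an RNA-binding surface that can hold a nucleotide, possibly through centrifugation and dilution. Proximity to a fungal domain does not establish identity.

Remedy: Check its dimensions against a nucleotide in the same map. Even a 70-residue domain has about fifteen times the mass of GTPγS. For density of that size, or density continuous with a chain, try protein or RNA first, and verify that any borrowed domain is conserved.

For a detached, nucleotide-sized island, dock GTPγS first, even when the GTPase pocket is full. Expect a stacked base and phosphates near positive charges. Refine it and competing additives or ions against one half-map, then score them against the other. Do not reject it because the last buffer was dilute: 5% carryover would add 0.05 × 800 = 40 μM.

Confirmation: How often this happens is unknown. Substitute the nucleotide or lengthen the message, and compare maps at equal resolution.

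Reporting: Call a sound fit consistent with GTPγS, probably acquired during assembly at 0.8 mM, without proposing a role. Otherwise, model nothing.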